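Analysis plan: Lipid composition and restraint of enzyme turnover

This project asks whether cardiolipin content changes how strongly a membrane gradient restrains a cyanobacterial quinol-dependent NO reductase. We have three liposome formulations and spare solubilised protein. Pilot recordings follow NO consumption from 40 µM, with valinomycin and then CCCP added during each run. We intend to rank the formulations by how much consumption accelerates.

Such recordings arise from overlapping processes: ionophores release the gradient, NO declines, and the additives may act on the protein. Valinomycin can inhibit this type of reductase, so the pilot accelerations will not determine the ranking.

Because evidence across species is sparse, we will first calculate f, the ionophore-treated rate divided by the solvent rate, in detergent. Each compound and the mixture will be tested under working conditions. Only a protonophore with f close to 1 will be used, alone, on fresh vesicles. Our first candidate is 10 µM CCCP.

The primary outcome will be the uncoupled rate divided by the coupled rate, from separate complete traces. Both slopes will be read at a common NO concentration near the optimum, provisionally 7 µM, since excess NO can disproportionately slow uncoupled vesicles.

A second donor system and a non-electrogenic reductase will control for donor-generated gradients. We will also divide each ratio by the oxygen ratio of co-reconstituted aa3-type oxidase to account for batch quality. Ratios remaining near 1 will prompt direct measurement of membrane potential.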